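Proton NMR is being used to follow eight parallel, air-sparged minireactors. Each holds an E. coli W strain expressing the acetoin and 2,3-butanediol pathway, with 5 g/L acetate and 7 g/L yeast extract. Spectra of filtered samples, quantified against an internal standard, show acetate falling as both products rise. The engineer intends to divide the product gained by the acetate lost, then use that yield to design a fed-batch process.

**1. Why is the intended calculation a poor basis for the process?**

These spectra give concentrations without identifying where the carbon came from. Acetate can disappear while yeast extract supplies almost all the diols, meaning acetoin plus butanediol. A vessel without acetate is the right control, but it only measures the shortfall. Making diols from acetate requires another medium.

**2. How should the reactors be set up instead?**

The essential change is to drop the extract and charge each vessel once with 0.88 g/L aspartate in buffered mineral medium with trace metals and 5 g/L acetate. Supply these vitamins in mg/L: nicotinic acid 7.5, pantothenate 6.8, thiamine 4.5, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Without them, a reactor can lose about half its yield.

Run the present strain beside one deleted for ldhA and adhE, which is likely to be better even under air sparging. Subculture each twice in the new medium, collect cells in exponential phase, wash them, and start at OD600 0.5 and 30°C.

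Next, vary aspartate from zero to twice the suggested amount, with and without acetate at every level. Adopt the least that sustains net output. For fed-batch operation, keep pH around 7 and repeatedly top acetate up to 4 g/L, adding no further aspartate. Substrate-limited continuous operation is a poor choice.

**3. How should the outcome be judged?**

Use net yield = (diols with acetate − diols without) / acetate consumed, counting all pulses. Anticipate around 0.07–0.09 g/g, well below the theoretical 0.37 g/g. Twice the aspartate should increase background while leaving net output steady, and product signals should keep rising after the aspartate signals vanish.

The approach has had little replication, covers only W derivatives, and lacks isotopic confirmation. The engineer could check carbon origin directly by feeding carbon-13 acetate and looking for labeled products by NMR.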